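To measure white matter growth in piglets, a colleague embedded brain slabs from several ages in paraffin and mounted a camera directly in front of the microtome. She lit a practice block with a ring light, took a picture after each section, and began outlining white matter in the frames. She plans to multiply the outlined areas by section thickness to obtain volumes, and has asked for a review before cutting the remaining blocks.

Most people would shoot face-on too, but those outlines can include tissue beneath the cut. Exact Brewster geometry removes that problem while leaving weak contrast and dominant knife marks. She should place camera and broad lamp on opposite sides, about 57° from normal, with a polarizer passing s-polarization, then elevate just the lamp a few degrees, aiming at the block. No standard offset exists, so she should try several, backing off when submerged tissue shows. After securing the lamp, she must identify white matter anatomically, since the brightness order may flip.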